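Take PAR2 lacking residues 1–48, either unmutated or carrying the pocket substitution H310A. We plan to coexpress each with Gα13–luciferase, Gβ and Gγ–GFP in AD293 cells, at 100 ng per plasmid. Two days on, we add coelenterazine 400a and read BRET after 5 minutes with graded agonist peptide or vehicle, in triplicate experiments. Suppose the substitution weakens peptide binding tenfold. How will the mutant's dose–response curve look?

Let's follow the receptor. It reaches the surface without its cleavage site or tethered ligand, so proteases encountered during culture or replating cannot activate it in the usual way. It waits there until peptide arrives, then activates G13, separating the luciferase from Gβγ–GFP and lowering BRET.

During those five minutes, could desensitisation erase the response? Some phosphorylation and internalisation will begin, but peptide remains present and G13 switches off slowly, so we should still see dissociation. Substrate decay dims both channels and largely cancels in the ratio.

The cell may also carry native PAR2, which sees the same peptide. To hide the mutant's shift, that small pool would have to activate much of the overexpressed sensor. Transfected receptor should dominate, and wells without receptor plasmid would show any contribution.

We therefore expect the mutant's curve to move right by roughly tenfold, or one unit lower in pEC50, with a similar slope and plateau, provided expression and efficacy are unchanged. Vehicle-subtracted BRET will become more negative as dose rises. We should extend the series at least tenfold higher, since stopping early would make weaker binding look like a smaller maximum.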